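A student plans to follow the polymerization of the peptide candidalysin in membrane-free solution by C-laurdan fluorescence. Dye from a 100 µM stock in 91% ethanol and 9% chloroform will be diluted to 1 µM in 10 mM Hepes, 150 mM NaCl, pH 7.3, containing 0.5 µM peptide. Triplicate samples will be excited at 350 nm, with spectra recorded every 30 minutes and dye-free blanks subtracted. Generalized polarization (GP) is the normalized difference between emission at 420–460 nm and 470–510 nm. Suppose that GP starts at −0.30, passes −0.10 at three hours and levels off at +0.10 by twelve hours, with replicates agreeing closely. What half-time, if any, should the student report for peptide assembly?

The GP rises by 0.40 in total and reaches its midpoint, −0.10, at three hours. Treating that as the assembly half-time requires the spectral change to come from dye associating with growing peptide polymers, and to track their amount.

The main difficulty is that the dye starts its own clock when it is diluted. C-laurdan has a twelve-carbon tail and is being transferred from a good solvent into salty water containing only about 1% organic solvent. Its carboxyl group improves solubility relative to laurdan, but does not guarantee that it stays monomeric at 1 µM. Slow self-association would shelter the fluorophore from water and could shift emission towards the blue, raising GP just as peptide binding would. Loss of free dye to the vessel walls would add to this by removing green emission.

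This effect need not be small. There are two dye molecules per peptide and no membrane to take up the excess. Because the dye fluoresces weakly in water, a modest sheltered fraction could dominate the spectrum and account for much or all of the rise. Dye-free blanks cannot reveal this, and a reproducible dye process would give closely agreeing triplicates.

Even a peptide-dependent signal would need calibration. GP is an intensity-weighted ratio, so if bound dye is brighter, the GP midpoint can arrive well before half the peptide has assembled.

The student should report no assembly half-time from these data, only that the mixture's GP reached half its total change at about three hours. The deciding test is 1 µM dye without peptide, with identical solvent, buffer, vessels and illumination, followed for twelve hours. If it drifts similarly, the curve cannot be assigned to assembly. A better design ages the peptide without dye, adds fresh dye to aliquots for a fixed short interval, and checks the resulting time course by mass photometry or AFM.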